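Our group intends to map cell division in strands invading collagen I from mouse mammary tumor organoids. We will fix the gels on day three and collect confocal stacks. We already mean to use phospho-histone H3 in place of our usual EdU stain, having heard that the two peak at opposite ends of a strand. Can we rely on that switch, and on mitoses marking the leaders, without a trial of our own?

No. Phospho-histone H3 does mark mitosis, but findings on how its profile compares with EdU vary among labs, so make your first preparations a comparison. Do not expect a leader peak in these organoids. Followers label with EdU about twice as often as leaders, while mitoses are spread evenly. EdU alone would therefore suggest a rear division zone that the mitoses do not support.

1. **Let the organoids invade 4.5 mg/mL collagen I for 2–3 days.** Set up independent preparations so that one unusual gel cannot decide the result.
2. **Pulse with 10 µM EdU for 2 hours at 37 °C.** Keeping EdU lets you compare synthesis and mitosis in the same strands.
3. **Fix immediately in 3.7% formaldehyde.** A delay gives labeled cells time to move and progress through the cycle.
4. **Permeabilize with 1% Triton X-100, detect EdU, and then stain for phospho-histone H3.** Add a nuclear stain so that you can count unlabeled cells too.
5. **Number up to eight cells back from each tip, pooling ranks 5–8.** Position is the basis of the comparison, and a whole-strand total would erase it.
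6. **Score enough strands to find mitoses at every rank.** This step matters most, because mitoses are rare and a handful can produce a false peak or hide a real one.
7. **Divide each marker's count by the number of cells scored at that rank.** This keeps the larger pooled group comparable with the others. Then divide the mitotic fraction by the EdU fraction to get M/S.
8. **Choose the readout from the two profiles.** If they match, EdU is a reasonable proxy for later runs. If M/S rises toward the tip, even with a flat mitotic profile, map division with phospho-histone H3 and describe EdU as DNA synthesis.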